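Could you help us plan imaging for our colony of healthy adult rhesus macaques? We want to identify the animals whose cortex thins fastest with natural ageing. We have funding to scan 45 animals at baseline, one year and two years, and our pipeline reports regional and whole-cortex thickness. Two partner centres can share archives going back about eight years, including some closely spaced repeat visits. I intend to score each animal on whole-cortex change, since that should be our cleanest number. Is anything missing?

Test that choice before committing to it. Telling animals apart depends on how much their true rates differ relative to measurement error, and averaging can reduce both. In healthy adult humans the reductions are similar, leaving mean thickness about as reliable as a typical region or slightly better. That benchmark may not hold for macaques or your pipeline, so work out your own values.

1. Process all scans longitudinally, using a within-animal template and the same pipeline throughout.

2. From each archive, select comparable animals with at least four scans spanning more than four years. Remove nonlinear age trends, sex and scanner effects. Fit each animal's slope in percent per year, and call the variance of those slopes S. Do this for every region and the mean. Leftover noise inflates S somewhat, while selective loss of frail animals lowers it. Avoid two-year slopes, which may be mostly noise.

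3. Find or collect rescans separated by days to weeks. Take each pair's percentage difference, and halve the variance of those differences to get E. Scans from one anaesthetic session can share errors and flatter your precision.

4. Calculate T by summing the squared deviations of your scan times from their mean. Years 0, 1 and 2 give T = 2.

5. Calculate reliability as S/(S + E/T). Rank depends only on S/E, so see whether the mean's smaller E comes with an equally reduced S.

6. Recalculate with each centre's S and each source of E, because a winner in one dataset may be ordinary in another. For animals with three or more scans, also compare their E/T with their squared slope standard errors. The two should be similar on average.

Finally, reconsider the schedule. Moving your three scans to years 0, 2 and 4 raises T to 8 and quarters the slope error variance, which will probably matter more than choosing the mean. These calculations assume linear change and errors independent across visits.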